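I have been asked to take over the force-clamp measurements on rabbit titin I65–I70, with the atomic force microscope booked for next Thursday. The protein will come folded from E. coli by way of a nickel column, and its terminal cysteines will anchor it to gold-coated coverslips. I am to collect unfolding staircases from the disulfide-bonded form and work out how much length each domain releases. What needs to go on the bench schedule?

The routine choice would be a soak in hydrogen peroxide, but that leaves the buried cysteines in this fragment largely reduced, even after three days. Starting early and storing it cold for two weeks would not rescue it. Perhaps peroxide cannot get through the fold, or perhaps the thiols are unreactive in the core. That question is unsettled, and my schedule does not depend on it.

What I need is copper alongside the peroxide, at room temperature. The combination oxidizes most of the domains, although I cannot say how the credit divides between metal and warmth.

On Tuesday I will finish the affinity purification, keeping the buffer clear of reductants, EDTA and other chelators to be safe. That evening I will bring the sample to 1 mM CuCl₂ and 0.3% hydrogen peroxide and leave it on the bench overnight. If this were an I69 construct, I would use 4 °C, where that domain converts almost completely.

On Wednesday I must free the terminal cysteines for the gold, using 20 mM TCEP on ice for 30–60 minutes. I69 will keep its bond, though I may lose some in the neighboring domains. The sample then goes straight onto the size-exclusion column to clear the reagents. I also want an intact mass and an aggregation check, since this oxidizing mixture can harm proteins.

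On Thursday I will clamp at about 170 pN and wait long enough to open the reduced domains as well. Otherwise I could overestimate how much is oxidized. My measure is shortened unfolding steps divided by all unfolding steps. I69 gives me landmarks of roughly 6 nm oxidized and 26 nm reduced. Its delayed steps near 4 and 17 nm are rearrangements and stay out of the count.

I should expect no detectable bond between strands F and G, and my write-up must say that the pairings may differ from those in muscle. I am putting copper plus peroxide down for Tuesday night.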